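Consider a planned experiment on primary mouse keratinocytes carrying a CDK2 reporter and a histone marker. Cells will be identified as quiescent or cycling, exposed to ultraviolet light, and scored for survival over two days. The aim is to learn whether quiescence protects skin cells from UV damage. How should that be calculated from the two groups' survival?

Start with what the cycling group contains. If a fraction f turns quiescent after exposure, its survival is

S = f × S(converting) + (1 − f) × S(persistent).

Should converters survive like already quiescent cells, the measured gap between starting groups is only (1 − f) times the gap between quiescent and persistent cells. Large f hides even strong protection.

In a nontransformed human epithelial line, stress rapidly makes f about a fifth to well over half. For primary keratinocytes, assume labels can change and treat protection as unsettled.

Separating the terms requires tracking. Measure the cytoplasmic/nuclear reporter ratio every 12 minutes, beginning 16–24 hours before UV. Call conversion when activity falls below 0.6 without mitosis, or daughters hold at or below 0.5 from 3 hours after anaphase. Because converting requires living long enough, also classify survivors at a fixed time, and credit conversion only with an advantage in later deaths.

Replace the two-group calculation with three Kaplan–Meier curves, and cross-check using p21-knockout and wild-type keratinocytes, both irradiated and sham-treated.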